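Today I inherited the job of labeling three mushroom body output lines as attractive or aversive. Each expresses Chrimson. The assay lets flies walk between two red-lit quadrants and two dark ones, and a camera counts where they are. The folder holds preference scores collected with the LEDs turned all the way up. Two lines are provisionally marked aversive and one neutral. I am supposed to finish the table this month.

Most people would first add flies at the existing setting, assuming that the brightest light gives the clearest answer. But that would only sharpen my estimate at one dose. Activation effects can fade or switch sign as light increases, perhaps through membrane biophysics, recurrent feedback or reactions to the light. My neutral line could respond in dim light, and an aversive line could become attractive.

So my main job is to run each line separately at 1, 5, 20 and 100 percent, widening the range if an effect sits only at an edge. Every level needs its own genetic controls, because their preference for light can shift too.

I will change intensity alone and light the quadrants only during the choice period. I need to write down irradiance at fly height, pulse frequency, duty cycle and duration. Mean irradiance is peak irradiance times duty cycle. Our spare arena has a different diffuser, so I cannot copy percentages over to it.

My score will be (flies in light − flies in dark)/total flies. The effect at each level is the experimental mean minus that level's control mean, with a confidence interval. I will correct for multiple comparisons and fit a genotype-by-dose interaction, since significance here but not there does not demonstrate a difference.

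I also need walking speeds. A fly that stalls in a lit quadrant would be counted as liking it.

Any dose that works gets repeated in fresh flies, ideally with recordings of the neuron at doses that do and do not change behavior. The evidence for lost or reversed effects covers very few cell types, so I should not assume dim light will win.

The table will show all doses, with each label tied to its irradiance. Until then, I am replacing "neutral" with "nothing detected at full output."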